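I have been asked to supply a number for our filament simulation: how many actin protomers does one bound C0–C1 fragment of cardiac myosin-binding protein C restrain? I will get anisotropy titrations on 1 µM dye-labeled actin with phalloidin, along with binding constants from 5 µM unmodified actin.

My number depends on how many fragments are really bound. This fragment binds such dilute, modified filaments at roughly half the level those constants predict, and nobody knows why. At low occupancy, that error would roughly halve the cooperative unit I hand over. Twofold is not a correction factor, so I need actual binding data. I will cosediment across the full titration at 1 µM actin, matching dye, phalloidin, buffer and temperature. Then I will fit anisotropy against measured fragments per protomer and give the simulation that estimate.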